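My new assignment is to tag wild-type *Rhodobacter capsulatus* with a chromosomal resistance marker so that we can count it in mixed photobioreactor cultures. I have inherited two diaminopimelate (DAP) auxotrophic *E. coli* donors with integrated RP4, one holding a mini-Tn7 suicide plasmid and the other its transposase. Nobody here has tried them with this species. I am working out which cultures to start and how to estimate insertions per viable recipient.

Its relative *R. sphaeroides* can yield no integrants with those donors alone, so I will include a DAP-auxotrophic pEVS104 helper. It seems redundant with their RP4, yet it improves recovery in that species.

Meanwhile, I will introduce a pBBR1 plasmid constitutively expressing tnsABCD, so that transposase is waiting when I mate in the transposon. Afterward I can cure it through unselected growth and patching.

I cannot assume either benefit carries over to *R. capsulatus*. I will compare both routes with the plain mating, selecting without DAP and dividing resistant CFU by total recipient CFU.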